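Hatch counts are meant to reveal whether a mother fly's mutation harms her embryos. I've been reading that the inbred parent stock can hatch poorly itself, apparently through very early arrest. Against that control, a harmful mutation looks innocent.

Lifespan comparisons can err the other way. A control stock with an unnoticed infection, probably Nora virus, dies early and makes an ordinary mutant seem long-lived. Either way, the reference stock's own trouble gets into the verdict on the gene.

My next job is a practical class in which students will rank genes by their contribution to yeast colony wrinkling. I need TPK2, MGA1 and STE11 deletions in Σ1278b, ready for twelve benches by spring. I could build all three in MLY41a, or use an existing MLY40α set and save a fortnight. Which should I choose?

Either choice trusts an old stock to be a neutral baseline, as the fly workers trust theirs, and its faults would be charged to the deleted genes. Here there is a known fault. MLY40α carries a RIM15 nonsense allele that MLY41a lacks. Unlike the ailing flies, it looks almost normal, so inspecting the control won't warn me. But the allele turns the weak effects of deleting TPK2 or MGA1 into large ones, and the class would rank both too high. Nor can it be cleaned away like an infection.

I'll build the set in MLY41a after confirming RIM15 by sequencing, and relabel the old knockouts as double mutants. Each bench will get the MATa parent alongside, on yeast extract and peptone agar with 0.5% glucose, to score on day six. I won't mix the sets, since MATα colonies are also slightly plainer whatever their RIM15 allele.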